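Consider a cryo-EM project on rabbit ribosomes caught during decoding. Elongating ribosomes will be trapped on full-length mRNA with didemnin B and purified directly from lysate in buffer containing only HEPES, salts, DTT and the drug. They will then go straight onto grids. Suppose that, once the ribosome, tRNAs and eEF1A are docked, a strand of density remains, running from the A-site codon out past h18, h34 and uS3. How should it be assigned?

Most model builders would start with the sample's composition and the closest known structures, and here that is the right approach.

Extra care is needed in a different preparation. Rabbit ribosomes reconstituted on truncated mRNA with Pelota, Hbs1l and about 0.5 mM GMPPCP can, on informal evidence, show nucleotide-like density at the latch even after dilution to 1 μM. In that case one tries the added nucleotide in compact density before proposing a flexible protein domain. The present ribosomes never pass through a GMPPCP reconstitution, so they cannot carry that reagent. Their message also continues beyond the A site and occupies the entrance channel.

Begin by superposing a well-resolved mammalian elongation complex on the map. Align on the small subunit, because movement between the subunits can displace the channel if the large subunit is used.

Next, refine the surrounding rRNA and ribosomal proteins. Their bases and side chains should claim their own density before anything new is added.

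Then inspect the strand in a map filtered to local resolution, at several contour levels. Confirm that it continues from the A-site codon and follows the mRNA path in the reference structure. Expect it to weaken toward the solvent, where the message is more mobile.

Extend the mRNA in the 3′ direction one residue at a time, and stop when the backbone can no longer be followed. Ribosomes collected during elongation are generally paused at many different codons, so the bases represent an average. Use placeholder residues and say so in the model description.

Finally, refine with RNA geometry restraints, check for clashes, and confirm that the built stretch is supported in both half-maps.

A continuous strand on the known path of the message needs no additional control dataset. Model it as downstream mRNA as far as the density allows.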